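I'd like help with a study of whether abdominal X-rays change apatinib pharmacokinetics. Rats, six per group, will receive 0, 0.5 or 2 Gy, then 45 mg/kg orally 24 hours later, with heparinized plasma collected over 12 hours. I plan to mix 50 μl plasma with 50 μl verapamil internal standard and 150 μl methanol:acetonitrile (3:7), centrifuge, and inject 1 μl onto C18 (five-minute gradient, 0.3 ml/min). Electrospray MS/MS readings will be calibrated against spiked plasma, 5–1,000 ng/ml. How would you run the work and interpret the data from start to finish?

Protein precipitation leaves phospholipids that can alter ionization, but your fivefold dilution injects only 0.2 μl of plasma, the gradient separates much of the residue, and plasma calibrators share what remains. Matrix effects are unlikely to distort the group comparison.

Randomize the rats, sham-irradiate controls, standardize fasting, and sample predose and at roughly 0.25, 0.5, 1, 2, 4, 6, 8 and 12 hours. After routine validation, run samples in mixed order with quality controls, fitting apatinib/verapamil area ratios with weighted regression. Dilute over-range samples with blank plasma.

Calculate each rat's noncompartmental AUC, Cmax, Tmax and half-life. Compare log AUC and Cmax by ANOVA with Dunnett's test, reporting ratios and confidence intervals. A lower AUC means reduced oral exposure, through poorer absorption or faster clearance.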